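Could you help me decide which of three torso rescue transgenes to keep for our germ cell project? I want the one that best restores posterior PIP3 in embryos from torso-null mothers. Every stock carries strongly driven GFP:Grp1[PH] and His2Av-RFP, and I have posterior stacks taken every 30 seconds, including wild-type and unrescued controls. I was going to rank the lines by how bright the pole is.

That ranking could reward a dead transgene, because abundant Grp1 sensor can remain polar and even spread without Torso, possibly by binding other lipids. Instead, segment individual pole buds, divide each one's mean membrane intensity by its mean cytoplasmic intensity, and average within embryos. Plot the five minutes leading to cycle 10 metaphase, and judge rescue at metaphase itself, since nulls can resemble wild type shortly beforehand. Support for this timing is limited, so confirm that your two controls separate there. Then keep the line that comes closest to wild type.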